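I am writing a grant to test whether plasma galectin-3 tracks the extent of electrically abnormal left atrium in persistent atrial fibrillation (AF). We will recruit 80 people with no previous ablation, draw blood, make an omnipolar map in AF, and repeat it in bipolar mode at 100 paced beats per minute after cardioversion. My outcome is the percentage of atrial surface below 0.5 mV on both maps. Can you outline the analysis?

Your outcome needs one more map. Pacing at 100 per minute, or 600 ms, conceals tissue that becomes abnormal only when activated rapidly. Most zones your definition discards would probably be low again at 250 ms, and no regression can restore that missing information.

Budget for bipolar maps at both intervals before ablation, slow first, from one pacing site with matching catheter, settings and density. Use only beats with 1:1 atrial capture and pause for falling blood pressure. Participants who cannot sustain 250 ms need a separate analysis.

After pairing points within 3 mm along the surface, divide the AF zones into three groups. Fixed zones stay below 0.5 mV at 600 ms, functional zones fall below it only at 250 ms, and unconfirmed zones are normal at both.

Regress the combined fixed and functional percentage of atrial surface on galectin-3, then model each component separately. Support for this classification is still modest, so vary the overlap required for a match and try a second pacing site in a subset. Describe the outcome as reproducible low voltage, since these maps cannot establish fibrosis.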